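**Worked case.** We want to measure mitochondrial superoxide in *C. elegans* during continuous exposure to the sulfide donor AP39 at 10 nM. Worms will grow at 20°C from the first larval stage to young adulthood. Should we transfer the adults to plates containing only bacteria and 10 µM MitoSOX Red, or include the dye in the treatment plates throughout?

The second option leaves a treatment in prolonged contact with its detector. If the treatment disables the detector, the signal falls whatever the animal is doing. Another sulfide donor, sodium GYY4137, can do this at 100 µM, quenching MitoSOX on the plate and mimicking superoxide suppression.

That error requires a compound that interferes at the dose used. AP39 shows no such quenching between 100 pM and 100 nM, and our dose lies within that range. Transferring the worms would therefore solve no problem, and the effect we want to measure might fade after withdrawal.

Choose the shared plates. Grow larvae in darkness with 10 µM MitoSOX and either AP39 or vehicle, clear gut dye for one hour on plain seeded plates, and image the terminal pharyngeal bulb at fixed settings.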